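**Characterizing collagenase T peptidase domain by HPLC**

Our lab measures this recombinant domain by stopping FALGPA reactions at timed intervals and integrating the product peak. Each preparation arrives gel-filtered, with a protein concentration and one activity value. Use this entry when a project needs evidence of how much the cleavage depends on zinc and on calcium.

1. **Incubate with 10 mM EDTA overnight at 4 °C, beside a mock tube.** The chelator is the most consequential choice. Although 1,10-phenanthroline spares calcium and looks milder, a night at 10 mM takes away about half the activity, and zinc, calcium or both fail to return it. EDTA inactivation can be reversed.

2. **Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, without added metals.** This clears EDTA that would capture the supplements. Tricine binds zinc too, so another buffer requires a fresh zinc titration.

3. **Dilute to 0.1 mg/ml and divide each tube in four.** Add nothing, 10 µM ZnCl₂, 10 mM CaCl₂ or both, and wait 30 minutes at 4 °C. The combination is essential because either metal alone does little.

4. **React about 10 µg/ml enzyme at 25 °C in matching buffers.** Stop samples while product formation is linear. Stripped enzyme will still give a clear product peak, and both metals should raise its rate about fourfold, so one dilution serves throughout.

5. **Run another stripped sample with 1 mM EDTA in the reaction.** This gives the lowest baseline, below about a quarter of full activity. Some enzyme may shield its metals until substrate opens it, so do not keep stripping in pursuit of zero.

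6. **Cover about 0.03 to 3.5 mM FALGPA and fit v = Vmax[S]/(Km + [S]).** Expect mainly Vmax to move. Repeat triplicates independently, since scatter can outweigh single-metal effects.

7. **Report Vmax relative to the mock with both metals.** Gel-filtered enzyme can be only half active, so an unsupplemented reference could double apparent recovery.

8. **Verify recovery on a small aliquot before committing a whole batch.** Experience elsewhere is mixed, so try both chelators with all four supplements. These expectations are not established for shorter treatments, full-length enzyme or collagen.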